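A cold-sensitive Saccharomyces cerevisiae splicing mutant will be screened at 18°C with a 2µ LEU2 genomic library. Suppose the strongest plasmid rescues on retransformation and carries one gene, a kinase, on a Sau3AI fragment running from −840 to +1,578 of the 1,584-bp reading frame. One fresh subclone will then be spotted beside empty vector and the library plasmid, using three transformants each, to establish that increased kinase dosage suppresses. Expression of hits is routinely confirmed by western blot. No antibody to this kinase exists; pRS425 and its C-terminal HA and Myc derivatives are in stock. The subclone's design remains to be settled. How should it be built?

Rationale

The subclone has to show that more of the normal kinase suppresses the mutant. The 840 bp of upstream sequence should contain a typical yeast promoter and already supports rescue, so it can be retained. A stronger promoter would introduce a different level of expression and possible toxicity. Likewise, pRS425 preserves the 2µ origin and LEU2 selection of the screen, and three transformants with an empty-vector comparison adequately cover variation in copy number and effects of the marker.

The downstream end needs more thought. The fragment stops six bases short of the end of the reading frame, removing the stop codon and about one residue. Translation must therefore continue into the vector until it meets another stop. The library plasmid probably makes a nearly complete kinase with a foreign tail, from a transcript lacking its own terminator. Its activity suggests that a C-terminal extension is tolerated, so an HA or Myc fusion would probably rescue too.

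That rescue would be ambiguous, however. An epitope also covers the native terminus, and a kinase tail can govern turnover, localization or autoinhibition. If disturbing it is what produces suppression, the tagged subclone and library plasmid could agree for the same wrong reason. This is the less likely explanation, but with only one subclone, no plasmid on the plate would encode the wild-type protein to exclude it.

Giving up the western blot costs little by comparison. A tagged band would demonstrate expression, but not an increase over the untagged chromosomal product. Growth at 18°C beyond that of empty vector would itself show that the insert is functioning.

The subclone should therefore be built untagged in pRS425, amplified from wild-type genomic DNA from −840 through the complete reading frame, native stop and roughly 300 bp of downstream sequence, and verified by sequencing. Rescue is likely and would support dosage suppression directly. Failure beside a rescuing library plasmid would raise the altered end as the suspected cause.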